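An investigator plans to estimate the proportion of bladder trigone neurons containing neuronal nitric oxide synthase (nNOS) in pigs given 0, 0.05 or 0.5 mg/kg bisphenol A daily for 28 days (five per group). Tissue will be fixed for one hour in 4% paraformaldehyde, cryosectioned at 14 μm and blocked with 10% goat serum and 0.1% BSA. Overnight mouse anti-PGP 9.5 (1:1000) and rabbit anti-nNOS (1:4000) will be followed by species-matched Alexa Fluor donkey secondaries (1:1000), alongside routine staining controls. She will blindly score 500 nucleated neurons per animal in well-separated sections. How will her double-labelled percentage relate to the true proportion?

My first thought is whether antibodies binding the wrong targets could make negative neurons look positive. The goat serum catches my eye because the secondaries come from donkey, but matching the blocking serum to the secondary host is a convention rather than a requirement. Trouble would arise if a secondary recognised goat immunoglobulin, and these are directed against mouse and rabbit. The primaries come from different species, and the tissue is pig, so there is no mouse-on-mouse problem either.

To shift the result by five percentage points, stray binding would have to make 25 of each animal's 500 neurons convincingly positive. With dilute antibodies, serum blocking and scoring restricted to PGP 9.5-positive cell bodies, that seems unlikely. Routine omission controls would expose secondary binding or autofluorescence. They would not prove the specificity of the nNOS primary, but nothing here suggests it is faulty, and clearly negative neurons beside positive ones would argue against general background.

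I also wonder about counting profiles in 14 μm sections, since larger cells appear in more sections. Requiring a nucleus greatly reduces that bias, and separating the sections prevents double counting. What remains depends on nuclear diameter plus section thickness. As a rough illustration, nuclei of 12 μm in positive cells and 10 μm in negative cells would be sampled in a ratio of 26 to 24, turning a true 40% into about 42%. That is a small distortion even with an appreciable size difference.

I expect her double-labelled percentage, calculated among PGP 9.5-positive nucleated neurons, to approximate the true proportion of nNOS-containing trigone neurons in each dose group. Counting 500 cells gives a rough sampling error of two percentage points per animal, somewhat more if positive cells cluster by ganglion. I see no reason to expect a substantial systematic overestimate or underestimate.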